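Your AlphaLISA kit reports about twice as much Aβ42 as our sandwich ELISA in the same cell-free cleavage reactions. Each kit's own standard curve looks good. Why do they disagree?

The likeliest cause is calibration. Aβ42 standards differ in peptide content and aggregation, so two good curves can disagree twofold. Run both standards in both kits, using fresh aliquots and low-binding tubes. If the gap follows the standard, adopt one calibrator.

If the standards agree, spike Aβ42 into a blank reaction and serially dilute a real one. Recovery outside 80 to 120%, or results converging on dilution, suggests detergent or lipid interference. Dilute further and prepare standards in matching buffer. If the Alpha readings never dilute proportionally, aggregates may be bridging the beads and inflating the signal, which standards miss. Frozen C99 may worsen this, so repeat with freshly purified substrate and read promptly.

Include no-enzyme and inhibitor controls on that plate to reveal signal from uncleaved C99, which you can subtract, and Aβ40 alone to check cross-reactivity.

If a constant ratio remains, either kit is fine for relative comparisons. For absolute amounts, use a standard quantified by amino acid analysis.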